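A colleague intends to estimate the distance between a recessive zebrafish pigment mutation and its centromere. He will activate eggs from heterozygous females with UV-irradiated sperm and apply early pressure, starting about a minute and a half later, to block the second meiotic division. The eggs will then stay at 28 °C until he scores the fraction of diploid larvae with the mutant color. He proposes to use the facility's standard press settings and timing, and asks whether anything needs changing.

When zebrafish genomes are doubled by heat during the first mitotic cycle, a few minutes make a difference to how many embryos develop normally. With two minutes at 42 °C, selected embryos do best after a start at 18 minutes, near the end of pronuclear fusion. Anyone using that treatment should compare 18 minutes with their usual time in split clutches, since the benefit per egg is still unsettled.

This plan, however, uses pressure to retain the second polar body, and the eggs are never heated. Its timing is set by the second meiotic division, which is over long before 18 minutes. Waiting until then would miss the division he needs to block. His mapping also depends on keeping the two sister chromatids from meiosis, so that crossovers between the gene and centromere leave larvae heterozygous. Doubling at mitosis would make every larva homozygous and erase that information.

The heat tolerance peak gives him no reason to add a timing series. He should run the press on the standard schedule and score the larvae as planned.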